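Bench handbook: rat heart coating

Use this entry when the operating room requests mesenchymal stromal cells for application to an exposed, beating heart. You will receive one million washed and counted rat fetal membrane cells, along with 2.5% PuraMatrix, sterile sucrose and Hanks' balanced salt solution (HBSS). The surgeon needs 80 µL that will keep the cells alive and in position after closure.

1. Leave the peptide acidic. NaOH clumps it and increases cell death. Sonicating the clumps restores viability, but that coat disappears within an hour.
2. Mix 26 µL sonicated stock with 14 µL of 29% sucrose, which dilutes without gelling.
3. At surgery, gently add cells in 40 µL HBSS and apply dropwise, so the 0.8% gel sets in place. Cells tolerate its pH of 4–5 for an hour.
4. Confirm viability against saline and one-hour retention on a heart, because sticking to glass can mislead.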